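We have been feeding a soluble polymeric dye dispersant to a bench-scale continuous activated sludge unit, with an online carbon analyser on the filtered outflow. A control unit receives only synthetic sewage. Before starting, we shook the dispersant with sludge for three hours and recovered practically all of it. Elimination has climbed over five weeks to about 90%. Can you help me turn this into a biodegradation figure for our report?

The analyser cannot supply that figure, because carbon leaving on wasted sludge looks just like carbon respired. Your shake test covered the fresh dispersant, but products formed over days may bind quite differently. Report 90% elimination, adding that biodegradation could be much lower.

Then run a sealed respirometer with pressure sensors and alkali CO₂ traps. Aerate fresh sludge overnight, wash it, and use 100–500 mg solids/L at 2.5–4 mg per mg dispersant carbon. Replicate the test, blank, reference and toxicity bottles, leaving enough oxygen for dose and sludge. Hold them in the dark at a constant 22–25 °C for 28 days. Crucially, take starting and final dissolved carbon from these very bottles, so that different conditions cannot explain a disagreement.

Divide blank-corrected oxygen uptake by the dose's theoretical oxygen demand and multiply by 100. Report that as inherent biodegradation from a non-standardized test. Biomass formation explains a modest shortfall against carbon removal. A large shortfall with oxygen under 60% calls for residue analysis and separate monomer tests.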